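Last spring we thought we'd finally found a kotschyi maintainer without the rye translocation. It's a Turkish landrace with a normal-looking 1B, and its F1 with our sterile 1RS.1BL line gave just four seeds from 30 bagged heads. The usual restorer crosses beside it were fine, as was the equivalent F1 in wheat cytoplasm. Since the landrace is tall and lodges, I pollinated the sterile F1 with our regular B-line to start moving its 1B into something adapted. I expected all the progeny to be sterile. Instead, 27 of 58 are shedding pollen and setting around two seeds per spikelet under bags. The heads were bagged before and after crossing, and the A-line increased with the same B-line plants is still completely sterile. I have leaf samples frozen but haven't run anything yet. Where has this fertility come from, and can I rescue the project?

Most likely the landrace's 1BS carries a working Rf(multi) that was masked in the F1. Half the backcross should inherit that arm, matching your 27 of 58, and two seeds per spikelet is normal for one copy. In kotschyi cytoplasm, a nearly sterile F1 can give normally restored backcross plants, and a fertile wheat-cytoplasm control cannot show that 1BS was at fault. The cause is unknown, though genetic background is plausible.

1. Run wheat 1BS and rye 1RS markers on the frozen leaves and parents. If fertility follows 1BS, that arm restores. Fertile plants lacking it would indicate a restorer elsewhere, which you can select against. Add a few parentage markers to confirm that the arm is the landrace's.
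2. Regrow the F1 beside backcross plants and controls. If it now sets seed, the original sterility depended on conditions. If it stays sterile, suspect background, and count the landrace's chromosomes, since Turkish collections include durums.
3. Keep any sterile plants carrying landrace 1BS and cross them to the B-line again. Continue only with families whose carriers stay sterile through two more backcrosses, in two environments and with a second tester, because a hidden restorer can reappear as the landrace background is lost.

If nearly all carriers are fertile, as I expect, drop this donor. The surest rescue is a 1B with Rf(multi) physically removed, by a deletion or, if acceptable, a small rye insert. Triticum spelta var. duhamelianum is the traditional rye-free maintainer, but its accessions can also give sterile F1s and then restore, so backcross any you obtain before relying on it.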